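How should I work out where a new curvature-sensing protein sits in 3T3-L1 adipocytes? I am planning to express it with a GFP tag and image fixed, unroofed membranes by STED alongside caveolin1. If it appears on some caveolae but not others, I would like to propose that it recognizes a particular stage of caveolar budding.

Establish that it accumulates at caveolae first. In fibroblast sheets, EHBP1 does favor highly curved caveolae and overlaps roughly 20% of all caveolae, but an overexpressed dynamin2 mutant located chiefly at clathrin sites scores similarly. Adipocytes need their own test.

Add a clathrin channel, then compare several hundred caveolae far from clathrin, across several cells, with equally distant, same-sized patches lacking caveolae. If caveolae clearly score higher, stain the endogenous protein and correlate STED with platinum replica electron microscopy, which also reveals their shape. Propose stage preference only if those images support it.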